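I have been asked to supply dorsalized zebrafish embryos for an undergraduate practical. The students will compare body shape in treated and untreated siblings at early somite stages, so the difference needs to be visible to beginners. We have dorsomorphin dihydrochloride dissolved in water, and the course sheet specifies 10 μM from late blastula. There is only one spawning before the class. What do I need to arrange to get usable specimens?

The dorsalization produced by this treatment is reported to be much weaker when embryos remain in their chorions. Simply dosing the eggs could leave my students with two nearly identical dishes. I will therefore dechorionate both groups at about 3 hours in 0.5 mg/mL pronase, wash three times once the first chorions collapse, and keep them submerged over thin agarose. Only then will I add drug, expecting moderate dorsalization. Since the claim is unquantified and comes from a single laboratory, I will also keep intact treated and untreated siblings for comparison.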